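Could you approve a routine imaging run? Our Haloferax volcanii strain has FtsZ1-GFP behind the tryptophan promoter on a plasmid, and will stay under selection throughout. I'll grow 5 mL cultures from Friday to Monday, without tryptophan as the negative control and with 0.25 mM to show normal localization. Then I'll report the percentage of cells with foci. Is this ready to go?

Plasmid loss is the usual concern over a weekend, but your continuous selection covers that.

I'm less happy about taking an inhibited state as zero. Inhibition is often partial, and given long enough, the remainder adds up. The restriction enzyme Eco72I offers a similar pattern: methylating one DNA strand might be expected to block it, yet for unknown reasons an overnight digest still cuts some of that DNA.

Your incomplete block is a promoter that leaks in stationary phase, and your long incubation is the weekend. Expect foci in most cells of both tubes, making a successful induction look like a failure.

The foci differ, though. Without inducer they are small, several to a cell and about tenfold dimmer, and they disappear within some 12 hours of renewed growth. Continuous 0.25 mM gives single, bright, persistent bodies that are probably aggregates, so that tube won't show normal localization either. Keep the preculture free of tryptophan, dilute on Monday evening, and image 12 to 18 hours later. Induce parallel tubes at dilution, titrating between 0 and 0.25 mM. Report spot number and brightness with your percentages, and count midcell rings separately.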